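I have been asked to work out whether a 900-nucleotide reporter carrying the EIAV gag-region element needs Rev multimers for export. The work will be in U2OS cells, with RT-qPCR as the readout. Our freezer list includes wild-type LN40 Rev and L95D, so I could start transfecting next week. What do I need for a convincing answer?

I need a different mutant first. These are human cells, where L95D loses nuclear localization too and fails even on the short mat transcript, which copes with weak multimerization. I could end up claiming a false dependence. E109K (LN40 numbering) localizes properly, so I will make that.

Its defect grows with transcript length, but I cannot predict the outcome from 900 nucleotides. I will assay this reporter and mat with E109K, wild type and no Rev, measuring total RNA and both fractions. I will call dependence if my reporter's export deficit clearly exceeds mat's.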